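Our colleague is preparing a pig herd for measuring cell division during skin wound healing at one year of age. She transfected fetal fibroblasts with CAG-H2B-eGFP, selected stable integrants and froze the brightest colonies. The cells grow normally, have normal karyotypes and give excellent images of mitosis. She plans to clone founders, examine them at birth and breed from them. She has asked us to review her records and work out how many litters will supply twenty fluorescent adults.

The litter count depends on carriers reaching adulthood, so the construct should change first. Pigs expressing H2B-eGFP strongly from CAG can come from healthy cells and look normal at birth, then develop hind limb lameness, tremor and ataxia at three to five months. The axonal degeneration can require euthanasia and also affects offspring. None of her checks would catch it.

Excess histone fusion is the probable cause. She should express it from the endogenous beta-actin gene, ACTB, which gives about half the brightness, ample for counting mitoses, and can yield healthy breeders.

1. Cut the ACTB 3′ untranslated region with Cas9, preserving the coding sequence, stop codon and native polyadenylation signal.
2. Supply a circular donor with an encephalomyocarditis virus internal ribosome entry site (IRES) and porcine H2B-eGFP between homology arms of about 1 kb each. Include no promoter, extra polyadenylation signal, drug marker or intact guide target.
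3. Sort fluorescent fetal fibroblasts about four days after transfection, expecting roughly 2%, and grow single-cell colonies.
4. Confirm both junctions and a remaining wild-type allele with primers outside the arms. Use heterozygous colonies with uniform nuclear signal for nuclear transfer, without favoring the brightest.
5. Follow gait in founders and offspring well beyond five months before expanding. Examine the brain, spinal cord and muscle of any affected pig.
6. Check that GFP matches DAPI in frozen skin sections. Paraffin sections need anti-GFP antibody.

She should breed carriers to wild types, since homozygotes are unassessed. About half the piglets will be carriers, so at ten weaned per litter, twenty carriers take four litters on average. A fifth or sixth allows for chance and losses.

The dose explanation is unproven and no safe threshold is known, so her schedule must keep the observation period even with the new design.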